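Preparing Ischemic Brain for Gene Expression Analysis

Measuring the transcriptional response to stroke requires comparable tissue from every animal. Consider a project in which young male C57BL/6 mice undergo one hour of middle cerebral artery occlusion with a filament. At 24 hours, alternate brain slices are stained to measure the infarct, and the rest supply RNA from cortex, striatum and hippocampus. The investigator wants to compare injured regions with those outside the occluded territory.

Keep the common carotid open, temporarily tie the pterygopalatine artery, and use a filament with a 1.5 mm coating.

The customary practice of closing the carotid deepens ischemia, but roughly half of C57BL/6 mice lack a basilar connection to the posterior cerebral artery (PCA) and supply it from the carotid. Even temporary closure can infarct their hippocampus and thalamus, about doubling the lesion and ruining the supposedly spared samples. A long coating can do the same by covering the PCA's origin. The pterygopalatine tie limits collateral flow that would otherwise leave ischemia shallow and variable.

Under approved anesthesia and analgesia, proceed as follows.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally.
2. Ligate and divide the occipital artery. Draw the posterior digastric belly laterally to expose the pterygopalatine artery, avoiding nearby nerves.
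3. Ligate the external carotid twice distally and cut between the ligatures.
4. Tie the pterygopalatine artery with a releasable knot.
5. Tension the stump sutures to control bleeding and introduce the filament, using a 0.23 mm diameter for 20–26 g mice.
6. Advance until Doppler flow falls sharply, then secure the filament at the stump. Neither the common nor the internal carotid is tied or clipped.
7. At 60 minutes, withdraw the filament, close the stump and release the knot.

Flow should fall by more than 80%. If it does not, check filament position and the knot. Edema-corrected infarct percentage is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, and should be around a quarter of the hemisphere.

Support for this technique is limited, and results differ between laboratories. Verify it in a pilot by examining posterior slices, since middle cerebral Doppler cannot exclude PCA ischemia. Hippocampal or thalamic infarcts call for checking coating length and carotid patency. Other strains, sizes, durations and females require fresh validation.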